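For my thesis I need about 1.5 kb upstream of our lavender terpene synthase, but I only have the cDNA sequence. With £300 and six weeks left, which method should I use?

I'd first try ordinary PCR using a published lavender genome as your guide, with inverse PCR as the fallback. Lavandula angustifolia assemblies exist, so you may not need to walk at all.

1. This week, BLAST your cDNA against the assemblies you can access, starting at NCBI, and take 2 to 3 kb upstream of the best match. Terpene synthases have close paralogues, so use the UTRs to identify your copy.
2. Order two forward primers about 1.6 to 2 kb upstream, since your cultivar may differ from the reference, and two reverse primers in a distinctive part of the first exon. Include at least 150 bp of known sequence to confirm the gene.
3. In week two, amplify from 20 ng of young-leaf DNA with a proofreading enzyme, using an annealing gradient, 32 cycles and a two-minute extension. Extract with CTAB and PVP to limit phenolics. Promoters are often AT-rich, so try extending at 65 to 68°C if it fails.
4. Sequence the product. If the traces are mixed, clone it and sequence three or four colonies, because lavender is heterozygous and lavandin is a hybrid.

Allow roughly £100 to £150, assuming your lab has polymerase and cloning reagents.

If there's no usable match, or no product by the end of week two, start inverse PCR. Digest 1 µg DNA separately with three or four borrowed six-cutters that don't cut between your primers or upstream of them in the known sequence. Inactivate the enzymes, self-ligate overnight at about 2 ng/µl to favour circles, and run nested PCR with outward-facing primers. Keep these within the first exon, since your cDNA hides the introns. Allow two weeks, plus one for a second step if the flank is short, and confirm the result with one PCR from uncut DNA.

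A commercial walking kit would probably swallow your whole budget.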